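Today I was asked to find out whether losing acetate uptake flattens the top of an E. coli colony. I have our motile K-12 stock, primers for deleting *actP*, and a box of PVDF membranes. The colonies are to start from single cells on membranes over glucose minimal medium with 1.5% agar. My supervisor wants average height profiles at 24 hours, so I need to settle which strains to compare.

Ordinarily I would use wild type and trust hard agar to stop swimming, but cells atop a membrane can still move. That makes colonies uneven and inconsistent, which could bury slight flattening. I will therefore delete *fliC* to remove flagella, then compare ΔfliC ΔactP against ΔfliC. The adhesin genes *flu* and *fimA* can stay, since symmetric, repeatable colonies do not require losing them. The evidence is only visual, so I will inspect wild-type and ΔfliC colonies at 24 hours, confirming that the latter are circular with matching profiles before averaging.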